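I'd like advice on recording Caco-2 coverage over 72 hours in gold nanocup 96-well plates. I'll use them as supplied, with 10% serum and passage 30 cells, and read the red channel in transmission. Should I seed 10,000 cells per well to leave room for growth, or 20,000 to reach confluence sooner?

Your readout senses only a thin layer above its surface. In any measurement of that sort, signal shrinks when there is less material in the layer, whether through low numbers or loose contact. Light seeding on plain gold risks both, so your early trace could be faint enough to pass for a growth lag.

Take 20,000, which tends to give a stable signal where 10,000 gives a sparse one. Change the surface as well, because polyethyleneimine (PEI) can improve Caco-2 attachment and signal beyond bare gold, poly-L-lysine or collagen IV. Coat all wells with 50 µL at 100 µg/mL for two hours at 37°C, wash twice with sterile water, and record a baseline in warm medium before seeding. Not every lab sees the gain, so first try both densities on coated and bare wells.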